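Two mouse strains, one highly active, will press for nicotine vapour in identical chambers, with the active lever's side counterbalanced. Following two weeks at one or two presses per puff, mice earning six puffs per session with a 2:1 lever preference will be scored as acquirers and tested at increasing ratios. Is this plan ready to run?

A side bias might be feared, but counterbalancing deals with that. The weakness is that candidates are discarded at a customary stopping point, where gradual success still looks like failure. In phage selection, rare sugar-binding clones can be undetectable after the usual three rounds and emerge after several more.

The two-week cut could similarly lose capable mice and magnify a strain difference. Rats taking intravenous nicotine sometimes discriminate only at higher ratios, probably because accuracy matters little before then. Whether mice breathing vapour do so must be tested.

Amend the plan by running vehicle-vapour controls for each strain, the equivalent of saline controls. Substitute the upper 95% confidence limit of their mean for the six puffs. Let mice above it enter escalation regardless of preference, and score those reaching 2:1 in a preset window as late acquirers. Compare the strains both before and after adding them.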